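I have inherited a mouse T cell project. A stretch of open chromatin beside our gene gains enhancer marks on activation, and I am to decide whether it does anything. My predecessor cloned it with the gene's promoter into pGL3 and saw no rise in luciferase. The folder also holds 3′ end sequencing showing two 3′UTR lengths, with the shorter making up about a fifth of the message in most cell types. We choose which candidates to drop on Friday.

First I must replace the vector's SV40 polyadenylation site with about 100 base pairs spanning our gene's proximal site. SV40 processes nearly every transcript, so it would conceal an enhancer that yields more mature mRNA by improving cleavage at a weak site. Keeping the native promoter, I'll test both endings with and without the element. A gain confined to the proximal version suggests processing, which reduced read-through would support. This has few precedents, so I'll also delete the element and measure endogenous isoforms and total mRNA in resting and activated cells.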